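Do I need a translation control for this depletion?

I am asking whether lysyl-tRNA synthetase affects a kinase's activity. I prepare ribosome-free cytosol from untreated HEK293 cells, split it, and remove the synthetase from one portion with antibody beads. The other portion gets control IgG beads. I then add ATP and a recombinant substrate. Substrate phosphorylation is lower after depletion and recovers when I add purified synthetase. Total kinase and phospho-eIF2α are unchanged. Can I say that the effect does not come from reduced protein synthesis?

You can, for this assay. The concern you have in mind applies when living cells go without a synthetase for days. Their protein synthesis can fall severely even though phospho-eIF2α and short-lived proteins look normal, and that loss might itself alter signaling. Such experiments need a direct synthesis measurement, followed by inhibitor controls of matching strength and duration if synthesis is down.

You removed the enzyme after lysis, from cytosol that contains no ribosomes. Both portions came from the same untreated cells, and neither makes protein during the reaction. There is therefore no difference in translation to explain the difference in phosphorylation. Metabolic labeling or a cycloheximide series would add nothing, and your argument does not depend on the eIF2α blot.

Analyze it as an ordinary depletion and add-back experiment. Quantify phosphorylated over total substrate within the linear range of the reaction, and compare control, depleted, and restored samples across independent extracts. If the pattern holds, report that the synthetase supports substrate phosphorylation in the extract independently of ongoing protein synthesis.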